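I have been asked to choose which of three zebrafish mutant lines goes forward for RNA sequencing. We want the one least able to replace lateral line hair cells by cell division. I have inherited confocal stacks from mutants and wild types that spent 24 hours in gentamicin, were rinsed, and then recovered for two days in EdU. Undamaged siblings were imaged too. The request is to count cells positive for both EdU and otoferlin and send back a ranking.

A quick ranking could order these lines by ordinary growth and send the wrong one for sequencing. Hair cells start dying early in the gentamicin, and division peaks roughly 12 to 21 hours after acute injury. Many precursors had probably copied their DNA before the EdU arrived, leaving their daughters unlabeled.

I will first check whether damaged wild types have more labeled hair cells than undamaged ones. If they do not, these stacks cannot rank regeneration.

For the deciding experiment, I will put 500 µM EdU in with the 200 µM gentamicin for all 24 hours, starting at 4 days post fertilization, then chase for 48 hours in plain medium. Each genotype needs EdU-only siblings, plus hair cell totals before treatment, at washout and after recovery. Once wild types show extra labeling, I can compare lines. I will also add a one-day chase and cleaved caspase-3 staining, since dying new cells could mimic poor division.

Evidence that late labeling fails is thin, so I will run both schedules on some wild types.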